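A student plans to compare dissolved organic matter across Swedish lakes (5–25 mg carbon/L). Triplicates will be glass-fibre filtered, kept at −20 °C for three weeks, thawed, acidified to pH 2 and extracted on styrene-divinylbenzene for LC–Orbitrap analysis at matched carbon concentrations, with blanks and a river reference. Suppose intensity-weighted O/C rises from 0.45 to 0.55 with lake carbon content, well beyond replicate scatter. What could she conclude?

I first want to know what this O/C value responds to. The Orbitrap counts ions from molecules that pass the filter, stick to the resin, elute and ionise. The weighted ratio therefore rises when oxygen-rich formulas take a larger share of that signal. Matching carbon concentrations largely removes the possibility that richer lakes simply give stronger spectra, while the blanks and river reference cover contamination and drift.

Could freezing create the trend? Growing ice concentrates the solutes, and some humic material can flocculate and fail to redissolve, especially in brown water. That loss could track lake carbon, and triplicates would not reveal it. But it tends to remove large, aromatic, often iron-associated material, much of which ionises poorly anyway. Any visible loss would probably fall on oxygen-rich compounds in the darkest lakes, flattening the trend. To create a rise of 0.10, freezing would have to do something like removing a fifth of the signal, all at an O/C near 0.05, or a much larger share of ordinary compounds. My rough expectation for three weeks of storage is a shift of 0.01 or so.

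I also wonder about extraction, since richer samples load the resin more heavily at equal volumes. Overloading, though, would lose the most polar, oxygen-rich compounds first, again working against the result. If the lakes all had the same composition, I would expect a nearly flat line, or perhaps a slight decline.

So I think she can conclude that the extractable, ionisable organic matter is more oxygen-rich in the higher-carbon lakes. That fits a greater contribution of tannin-like material from soils and peat, although O/C alone does not establish the source or show that carbon concentration causes the change. The values describe this measured fraction and are not bulk elemental ratios.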